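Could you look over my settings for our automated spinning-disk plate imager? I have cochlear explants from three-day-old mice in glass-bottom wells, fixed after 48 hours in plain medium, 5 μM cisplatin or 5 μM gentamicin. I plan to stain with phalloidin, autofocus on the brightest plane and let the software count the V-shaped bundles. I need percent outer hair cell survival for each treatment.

Add a myosin VIIa stain and acquire stacks through the cell bodies. Cisplatin can decapitate hair cells, leaving bundles that your software would score as survivors. Accept a bundle only when successive planes connect it to its own body, then divide the mean treated count by the identically scored control mean and multiply by 100. Expect roughly 7% of cells to be decapitated with cisplatin and 2% with gentamicin, but check these thinly supported figures in your stacks. Bundles would suffice for gentamicin alone, but your comparison needs one rule throughout.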